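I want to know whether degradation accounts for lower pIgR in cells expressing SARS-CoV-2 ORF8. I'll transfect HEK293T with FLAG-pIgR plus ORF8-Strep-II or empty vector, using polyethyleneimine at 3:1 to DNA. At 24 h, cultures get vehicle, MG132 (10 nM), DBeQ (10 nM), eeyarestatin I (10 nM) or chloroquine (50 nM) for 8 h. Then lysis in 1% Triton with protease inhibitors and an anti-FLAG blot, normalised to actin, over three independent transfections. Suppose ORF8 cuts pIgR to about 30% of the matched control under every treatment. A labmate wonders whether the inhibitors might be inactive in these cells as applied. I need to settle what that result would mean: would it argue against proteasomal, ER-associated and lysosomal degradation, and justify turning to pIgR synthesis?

A failure to rescue pIgR is informative only if each pathway was actually blocked, so the labmate's concern comes down to dose. MG132 is normally applied to cells at roughly 5 to 20 µM, DBeQ at about 10 µM, eeyarestatin I at about 5 to 10 µM and chloroquine at about 25 to 100 µM. The planned 10 nM, 10 nM, 10 nM and 50 nM are each around a thousandfold lower.

Could they work anyway? MG132 has nanomolar potency against purified proteasomes, but substantially blocking protein turnover in intact cells takes far more. DBeQ needs micromolar concentrations even against purified p97, and eeyarestatin I also acts in the micromolar range. Chloroquine accumulates in acidic compartments, but 50 nM is very unlikely to neutralise HEK293T lysosomes. Rescuing a roughly 70% loss would require substantial inhibition, and these doses should give little or none. An unchanged 30% is therefore expected whether or not ORF8 drives degradation.

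Timing is a smaller concern. Inhibitors added at 24 hours cannot restore protein already lost, so rescue depends on pIgR made during the next eight hours. With continuing plasmid expression and rapid degradation, that should give a visible increase, though it may be partial.

The result would not argue against any of the three routes, and would not by itself justify turning to synthesis. The first step is to check whether nM was written in place of µM. The experiment should then use roughly 10 µM MG132, 10 µM DBeQ, 10 µM eeyarestatin I and 50 µM chloroquine, with viability monitored. Activity should be confirmed in the same cultures by polyubiquitin accumulation for MG132, stabilisation of an ER-associated degradation substrate such as CD3δ for DBeQ and eeyarestatin I, and LC3-II accumulation for chloroquine. If pIgR remains low despite verified inhibition, synthesis becomes a reasonable next target, best tested by pulse-chase labelling and mRNA measurement.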